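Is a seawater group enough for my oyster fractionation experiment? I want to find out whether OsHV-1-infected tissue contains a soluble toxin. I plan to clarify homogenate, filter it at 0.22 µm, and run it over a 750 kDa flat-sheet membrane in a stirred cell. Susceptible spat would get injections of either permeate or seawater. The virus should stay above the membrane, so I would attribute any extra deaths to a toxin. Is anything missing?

You need to show that the permeate cannot infect. With 750 kDa hollow fibres, about 5% of OsHV-1 genomes can get across, and that permeate kills susceptible young oysters on injection. A 95% removal is just 1.3 logs, so two million genomes per dose would become a hundred thousand. If the passage comes from a spread of pore sizes around the rating, your flat sheet could well share the problem. Find out as follows.

1. Put about 10 ml of clarified, 0.22 µm-filtered homogenate through the setup you intend to use, saving some feed. Use it at full strength, since a diluted feed would make an easier test than the real experiment.

2. Bring the retentate and permeate back to the starting volume so that their concentrations are comparable.

3. Run qPCR on feed, retentate and permeate. Multiply copies per microlitre of permeate by 100 to get the dose per animal.

4. Inject susceptible spat with 100 µl of permeate, and give other groups the same volume of feed or seawater. Feed shows that the animals can succumb, while seawater shows the cost of handling.

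5. Follow survival and test the survivors by qPCR. Test the dead too, since heavy viral loads would undermine a toxin explanation.

For a better chance of clearance, start with 750 kDa followed by 500 kDa. In hollow fibres, that sequence leaves no more than a trace by qPCR, and the product does not kill injected oysters. The second membrane there receives only a twentieth of the original virus, so it doesn't follow that 500 kDa alone would cope with neat homogenate.

Add the second stage, run all five steps in your stirred cell, and hold the toxin experiment until the permeate has shown itself noninfectious.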